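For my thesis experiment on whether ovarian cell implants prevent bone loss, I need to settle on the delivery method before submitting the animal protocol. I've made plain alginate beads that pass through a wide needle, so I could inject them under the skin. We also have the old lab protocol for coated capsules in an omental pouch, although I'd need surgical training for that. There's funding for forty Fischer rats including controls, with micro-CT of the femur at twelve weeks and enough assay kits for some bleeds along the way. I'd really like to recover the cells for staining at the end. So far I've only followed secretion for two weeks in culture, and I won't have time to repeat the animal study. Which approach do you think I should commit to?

I'd commit to coated capsules in the omental pouch, mainly because you want the cells back. It has a better blood supply, keeps the capsules together for recovery, and can protect bone for about three months in rats. Plain subcutaneous beads are easier and, in a hyaluronic acid carrier, can sustain estradiol for twelve weeks, but risk hypoxia, softening and scattering. Two weeks in culture can't tell you either will last.

1. Start surgical training now, on cadavers first. Meanwhile, culture coated capsules for at least four weeks to check viability and secretion.
2. Consider gelling with strontium, which may prevent a partial estradiol fall after about week six in coated calcium capsules, possibly from calcification. Calcium implants don't always fade, so it's optional. Strontium itself affects bone, so gel the empty capsules identically.
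3. Use four rats for a four-week pilot, then nine each for sham surgery, ovariectomy with empty capsules, ovariectomy with cell capsules, and ovariectomy with estradiol. Budget Fischer donors separately, or drop the estradiol group if they count toward the forty.
4. Use recipients around six months old, so growth doesn't obscure bone loss, and implant at ovariectomy, since you're testing prevention.
5. Spend your kits on estradiol, weekly if possible, otherwise at baseline and weeks 4, 8, 10 and 12. Weigh the uteri too, as a cheap check on estrogen exposure.
6. Make distal femoral trabecular bone volume fraction your primary outcome. Fix each pouch whole and include a von Kossa stain for mineral. A nonabsorbable marker suture makes the pouch easy to find.

Write subcutaneous beads in hyaluronic acid or intraperitoneal injection of coated capsules into the protocol as your fallback if training or the pilot goes badly, accepting less complete recovery.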